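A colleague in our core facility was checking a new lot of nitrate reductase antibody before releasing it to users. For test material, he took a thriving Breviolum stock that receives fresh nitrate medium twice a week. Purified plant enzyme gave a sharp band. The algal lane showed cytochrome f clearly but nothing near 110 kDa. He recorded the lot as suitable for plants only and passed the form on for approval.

Retest the lot on induced cells before restricting it. Breviolum can thrive on nitrate with undetectable nitrate reductase, so a good antibody could give this result. Starve three cultures of nitrogen for four days, sample them, and add 500 μM nitrate with no ammonium. Illuminate at about 150 μmol photons per square metre per second, and extract promptly after three and six hours. Look for a band rising above the starved baseline. If none appears, vary the timing, which may differ between strains, and check extraction before blaming antibody recognition.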